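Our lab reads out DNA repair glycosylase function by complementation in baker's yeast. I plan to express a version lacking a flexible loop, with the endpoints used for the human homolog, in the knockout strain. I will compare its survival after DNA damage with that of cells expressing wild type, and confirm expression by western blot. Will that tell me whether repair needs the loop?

Poor survival could reflect the loss of one DNA-contacting hinge residue, which a blot cannot reveal. Map both endpoints onto a DNA-bound structure, or look for conserved arginines and lysines at the edges. Add three strains carrying an interior deletion that spares those residues, your planned deletion with only the suspect restored, and the suspect changed to alanine in the intact protein.

Compare survival across damage doses at matched expression. If the first two complement and the third is impaired, blame the hinge. If hinge-sparing deletions fail despite normal folding and localization, the body probably contributes.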